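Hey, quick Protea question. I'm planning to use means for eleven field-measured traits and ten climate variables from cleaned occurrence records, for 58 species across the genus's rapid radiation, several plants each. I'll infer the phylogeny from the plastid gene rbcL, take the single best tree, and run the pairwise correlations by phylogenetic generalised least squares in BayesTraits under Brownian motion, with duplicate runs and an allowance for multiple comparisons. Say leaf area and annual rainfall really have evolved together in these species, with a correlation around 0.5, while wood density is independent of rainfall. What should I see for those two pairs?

I'll follow the information from the plants to the correlation. Shared history becomes substitutions in rbcL, those become branch lengths, and the branch lengths determine how much each difference between species counts. The trait and climate means lose a little to sampling noise, which would slightly weaken a correlation, but the first step worries me much more.

The rbcL gene is only about 1,400 bases long and evolves very slowly. At a rough rate of 0.0005 substitutions per site per million years, a lineage gains one change every one or two million years, and probably fewer in long-lived shrubs. In a rapid radiation, most internal branches will record nothing, and many species will have identical or nearly identical sequences. I can't resolve 58 species from that. The few changes also trace a single plastid history, which can differ from the species history.

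Taking the best tree then discards the uncertainty, leaving arbitrary groupings and many zero or tiny branches. Under Brownian motion, each contrast is divided by the square root of its branch length, so a pair separated by 0.000001 instead of 0.001 gets a thousand times the weight in the covariance. Species with identical sequences still differ in leaves, wood and rainfall, so a few such pairs can dominate the fit. Exact zeros can make the calculation fail altogether. Duplicate runs would simply agree on the same distorted answer, and a multiple-comparison allowance wouldn't repair it.

So I wouldn't expect a dependable 0.5 and zero. Leaf area and rainfall may well stay positive, but could be inflated, erased or even reversed, while wood density could show a strongly supported spurious correlation. I'd use a dated species tree from many nuclear loci, repeat the analysis across plausible trees, and estimate Pagel's lambda or include within-species error. Then I'd expect roughly 0.5, give or take 0.2, for leaf area, and within about 0.25 of zero for wood density.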